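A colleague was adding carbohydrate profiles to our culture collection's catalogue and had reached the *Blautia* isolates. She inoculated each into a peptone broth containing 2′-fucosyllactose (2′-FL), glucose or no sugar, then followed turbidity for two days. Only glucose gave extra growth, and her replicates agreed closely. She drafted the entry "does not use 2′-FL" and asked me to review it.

The entry should read "undetermined". A broth can conceal oligosaccharide use while supporting growth on glucose, which needs less machinery. Whether this happens in *Blautia* is uncertain, so she should run her broth alongside yeast-Casitone medium and check supernatants by thin-layer chromatography. Loss of 2′-FL, with growth or acids above that medium's no-sugar control, establishes use.

Before trying a third broth, she should examine any GH95 fucosidase gene. It implicates the medium mainly if the enzyme has a secretion signal or the isolate also encodes a fucosyllactose transporter, so both need checking.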